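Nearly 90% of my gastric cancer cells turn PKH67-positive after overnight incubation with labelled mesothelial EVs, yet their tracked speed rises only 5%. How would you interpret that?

My best bet is that these EVs have little effect on speed under your conditions, and that 90% overstates meaningful uptake. PKH67 forms EV-sized aggregates and labels lipoproteins, and surface-bound material also counts as positive. Even real uptake often ends in lysosomes. I'd treat the 5% as no change unless it holds across independent EV preparations.

The quickest check is a dye-only sample taken through identical labelling and cleanup. Compare median fluorescence after two to four hours, since percent positive saturates overnight, and include a 4 °C control to estimate surface binding. If the dye-only cells are bright, clean up on a density gradient or switch to EVs from cells expressing CD63-GFP.

If uptake holds up, repeat the tracking with unlabelled EVs at roughly 10^8, 10^9 and 10^10 particles/mL in 0.5 to 1% EV-depleted serum, as full serum can mask a response. Include HGF or EGF, whichever your line responds to, to show that the cells can go faster. The cells' own EVs might also mask a response, though that is less certain. To check, include wells with GW4869 at a non-toxic dose that lowers their EV release (try 10 to 20 µM, with matched DMSO). If they slow down, see whether mesothelial EVs restore any speed.

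Speed may also be the wrong readout. Check persistence in your existing tracks, then try Matrigel invasion or adhesion to a mesothelial monolayer, both closer to peritoneal spread. If those are flat too, with working positive controls, I'd accept the negative result.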